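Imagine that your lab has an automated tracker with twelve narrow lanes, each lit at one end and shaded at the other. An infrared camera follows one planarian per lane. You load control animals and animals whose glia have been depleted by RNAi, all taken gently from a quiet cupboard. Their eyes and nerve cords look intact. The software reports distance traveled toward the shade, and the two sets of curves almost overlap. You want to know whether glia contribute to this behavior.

However precise the camera is, it has only seen rested animals. Worms lacking glia can cope at rest and then falter after prolonged stimulation, so you have to change what happens before the recording.

Take a five-minute baseline from the lane centers. Next, move both groups into matched dishes of planarian water and give them 20 minutes on an orbital shaker at 50 to 100 rpm, with an LED lamp shining from 25 to 30 centimeters away. You cannot assume that tapping the tracker does the same job. Keep the temperature steady, and use settings that spare controls tolerate. Reload promptly, switch off any dark acclimation period, and record again, keeping tracks that never reach the shade.

Now subtract the controls' change in distance toward the shade from the depleted animals' change, allowing for worm and batch. A negative answer indicates a weakness exposed by stimulation.

The supporting evidence is still slim, so repeat this with fresh animals. Remember too that your RNAi may affect tissues other than glia.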